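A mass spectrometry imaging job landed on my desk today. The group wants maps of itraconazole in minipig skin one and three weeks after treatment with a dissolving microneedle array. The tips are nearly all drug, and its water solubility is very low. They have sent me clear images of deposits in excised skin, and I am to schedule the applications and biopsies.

Most people would start with overnight wear, since the bench images look convincing. But I might then be mapping nearly empty skin. In a living minipig, such tips can need days to hydrate and separate, and early peeling pulls them out.

Before booking biopsies, I will try one, two and three days on live animals, inspect and assay the used arrays, and follow plasma. I want the shortest tolerated period with no tips remaining, leftover drug at a plateau and exposure outlasting removal. Too little is known for me to assume two days will do.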